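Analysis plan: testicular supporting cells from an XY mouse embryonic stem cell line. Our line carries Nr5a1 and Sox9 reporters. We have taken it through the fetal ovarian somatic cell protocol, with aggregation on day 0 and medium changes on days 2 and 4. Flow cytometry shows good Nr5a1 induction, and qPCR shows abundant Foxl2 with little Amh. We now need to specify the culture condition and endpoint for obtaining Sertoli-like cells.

Most people would first remove BMP4, since it favors ovarian fate in embryos, or raise FGF9. However, BMP4 withdrawal is untested here, and extra FGF9 cannot replace WNT inhibition, which suffices to redirect these cells. We will therefore add 20 μM IWR1 on day 4, retaining 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably with 10% KnockOut Serum Replacement. Earlier steps will stay unchanged. The endpoint will be the Nr5a1-high, Sox9-high, PDGFRα-negative fraction on day 8, confirmed by AMH staining. Parallel cultures without IWR1 should contain almost none of these cells.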